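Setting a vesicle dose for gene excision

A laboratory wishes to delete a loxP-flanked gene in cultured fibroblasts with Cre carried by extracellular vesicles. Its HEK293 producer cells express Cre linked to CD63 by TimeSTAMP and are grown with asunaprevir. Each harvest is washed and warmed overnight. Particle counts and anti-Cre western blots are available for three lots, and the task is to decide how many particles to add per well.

A dose should be based on released Cre, which migrates near 38 kDa. Total signal also counts the tethered form near 100 kDa, and lots prepared in this way contain little else. Washing and warming do not restart the linker's protease to any useful degree, so the lots must be remade before dosing is considered.

Produce the replacements entirely without inhibitor, harvest about two days after transfection, and omit the overnight hold. Loading still occurs, probably because some fusion is sorted before the slow cleavage takes place. Where recloning is practical, a DnaB mini-intein with C1A and S155D substitutions generally provides more released Cre.

Next, divide each lot's 38 kDa intensity by the particles loaded, using a single blot. Treat the result as a ranking, and run a particle dilution series of the best lot on reporter cells. Endosomal escape is a further barrier, so titrate chloroquine near 50 µM, track viability, and measure recombination after 48 hours. Delivery has been demonstrated only for the intein design, and any chosen dose needs confirming in the fibroblasts.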